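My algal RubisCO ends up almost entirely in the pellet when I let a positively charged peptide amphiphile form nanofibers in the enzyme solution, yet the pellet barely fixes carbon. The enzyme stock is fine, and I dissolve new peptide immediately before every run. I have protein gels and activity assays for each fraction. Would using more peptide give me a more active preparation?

More could make things worse, because unassembled peptide can inhibit RubisCO even when completed fibers bind it harmlessly. Change the order. Briefly sonicate 2.5–5 mM peptide without enzyme and give it three days at room temperature. Centrifuge cold for an hour at 400,000 g, pour off the residual monomer, and resuspend in fresh buffer. Now add RubisCO for 16–20 hours at 4 °C and collect the fibers. Few peptides have been examined, so confirm the cause by comparing enzyme alone with enzyme plus equal amounts of fresh peptide or isolated fibers.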